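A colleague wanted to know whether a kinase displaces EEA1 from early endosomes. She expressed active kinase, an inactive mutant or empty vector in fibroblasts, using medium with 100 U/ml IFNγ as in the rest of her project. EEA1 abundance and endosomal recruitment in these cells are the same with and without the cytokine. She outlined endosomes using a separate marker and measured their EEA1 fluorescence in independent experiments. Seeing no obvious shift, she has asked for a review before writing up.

When a cytokine drives production of a protein or its binding partners, the dose determines how much material a regulator has to act on. A generous dose may then overwhelm the regulator and hide a real reduction in membrane loading. In those circumstances, a negative result needs retesting near the threshold of induction.

Her medium contains plenty of IFNγ, but neither the amount of EEA1 nor its recruitment depends on it. Lowering the dose would present the kinase with the same pool of target, so a titration is unnecessary. She has also recorded brightness, which can reveal partial losses that positive-or-negative scoring would miss. Her design is appropriate, and she should finish the ordinary analysis.

1. Confirm that both kinase constructs were expressed and that total EEA1 is similar in all three groups, so that expression differences do not confuse the comparison.
2. Keep the outlines drawn from the separate marker. Selecting on EEA1 would exclude the very endosomes that had lost it.
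3. Verify that exposure was constant and unsaturated, and subtract background. Around 20–40 endosomes per condition per experiment is a reasonable start.
4. Plot the intensity distributions, adding the positive fraction if readers expect it.
5. Within each experiment, work out 1 − (mean active intensity / mean control intensity) against each control. Estimate confidence intervals across experiments, because endosomes from one dish are not independent replicates.
6. If reagents allow, check EEA1 phosphorylation directly and show that a known partial inhibitor of recruitment produces a detectable drop.

If the interval is narrow and includes zero, she can report that the kinase does not appreciably reduce endosomal EEA1 in these cells, giving the largest reduction compatible with her data. A wide interval would call for more repeats of the same design, in the same medium.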